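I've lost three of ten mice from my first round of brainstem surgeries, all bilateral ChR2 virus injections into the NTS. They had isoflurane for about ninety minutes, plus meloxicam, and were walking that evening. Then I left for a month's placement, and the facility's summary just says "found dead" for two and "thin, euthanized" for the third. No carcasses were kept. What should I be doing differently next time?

My best guess is that they stopped eating and drinking, since bilateral NTS injury can impair swallowing and intake. Ask the facility for dates: deaths within two days suggest cardiorespiratory complications, within a week poor intake or aspiration, and at two to three weeks viral toxicity. AAV in the nearby ventrolateral medulla can cause sudden illness that late despite good recovery, though this may not apply to the NTS. Check the survivors' injection sites for lesions.

Next time, use a fine glass pipette and about 50 nl per side over several minutes. If deaths were late, pilot a tenfold virus dilution for the full survival period and confirm ChR2 expression. Limit neck flexion, maintain 37°C, and give 0.5 to 1 ml warm saline subcutaneously.

Continue analgesia for two to three days and provide mash on the cage floor, introduced before surgery. Have a named person check weight, breathing and activity daily for four weeks, then twice weekly. Agree on thresholds with your vet, typically review at 10% weight loss and euthanasia at 15 to 20%, and request that carcasses be refrigerated for necropsy.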